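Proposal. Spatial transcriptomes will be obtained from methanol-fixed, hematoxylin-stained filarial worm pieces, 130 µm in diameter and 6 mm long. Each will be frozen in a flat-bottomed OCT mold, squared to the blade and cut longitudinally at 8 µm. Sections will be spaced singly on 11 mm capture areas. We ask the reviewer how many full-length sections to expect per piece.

Review. Crowding, which often spoils attachment, is no concern with one section on each area.

I am less sure of the reference surface, which belongs to the mold and not to the specimen. Whenever a slim object is cast in a larger mass, the two can disagree in angle, and the resulting rise over the object's length is subtracted from its useful thickness.

For a straight piece, the yield is about (d − L tan θ)/t, using diameter, length, tilt and section thickness. Yours gives 16 when level, three at 1° and none at 1.25°. Since the tilt is unknown, expect anything from 16 to zero, with expensive areas possibly spent on fragments.

To approach the upper figure, re-embed each worm on OCT that has been sectioned flat on the chuck. Keep the head locked and the chuck's rotation marked. Remove the old OCT while the piece is cold, lay it fully against the bed, add a little chilled OCT and freeze without delay. Retract, reseat, equilibrate and collect from the first stained trace. RNA appears to tolerate this in fixed worms, but the evidence is limited, so first compare integrity with and without re-embedding, pooling two or three pieces per extraction.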